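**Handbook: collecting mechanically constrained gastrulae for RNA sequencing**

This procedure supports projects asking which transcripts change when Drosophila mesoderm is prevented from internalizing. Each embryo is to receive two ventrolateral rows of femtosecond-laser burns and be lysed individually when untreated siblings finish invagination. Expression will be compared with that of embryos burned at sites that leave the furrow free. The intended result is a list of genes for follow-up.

Each library reflects one embryo's history between cautery and lysis, and treated embryos do not all share the same history. Anchors focused 2–5 μm under the tissue surface resist and then detach, allowing late invagination. Anchors at the interface of epithelium and vitelline membrane can hold throughout. Our depth rule rests on accumulated bench work, without a matched comparison. Labelling every burned embryo as constrained risks diluting real expression differences, and read counts will not tell you which anchors failed.

1. **Select membrane-labelled embryos before furrowing.** Restraint must precede movement, and cell outlines help reveal tears.
2. **Fill the back aperture and focus apically, right against the vitelline membrane.** This is the critical step, since a few micrometres separate lasting restraint from temporary restraint.
3. **Deliver 200 mW average power, measured at the back aperture, for 40 ms per spot.** This dose suits Gap43::mCherry embryos with a 1,030 nm, 50 MHz source and a 25×/1.1 NA water objective of 63% transmission. It is a starting value on other equipment.
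4. **Refocus as you extend each anterior–posterior row.** Otherwise, curvature takes the focus away from the interface. Budget 12–20 s for 150 μm, and expect the sites to fluoresce brightly.
5. **Image both rows every 15–20 s until collection.** A bright scar shows where you fired, but you need the movie to know that it held.
6. **Read kymographs for every anchor.** Note when a scar begins moving or ectoderm rips away beside it, because either event ends the restraint.
7. **Link each tube to its movie.** This lets you assign groups before seeing any expression data.

Keep released and torn embryos out of the main contrast, as a separately labelled group. Build the candidate gene list by comparing the burned controls with embryos whose two rows held until collection.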